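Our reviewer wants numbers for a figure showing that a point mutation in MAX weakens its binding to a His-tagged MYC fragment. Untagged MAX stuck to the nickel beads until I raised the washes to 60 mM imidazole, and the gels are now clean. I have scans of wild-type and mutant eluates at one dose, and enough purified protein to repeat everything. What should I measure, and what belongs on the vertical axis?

Washes that strong can dislodge His-tagged bait, and the amount left sometimes increases when prey is bound. Your MYC band may thus contain part of the binding signal, and dividing by it could make the mutant look healthier than it is.

Put bound MAX on the axis, meaning pmol eluted with MYC minus pmol eluted from bare beads. Repeat the experiment as a titration, with a bare-bead control for every dose of each variant and a tube containing only MYC. Hold MYC input, bead quantity, washing and the loaded fraction steady, and calibrate each protein against its own dilution series on that gel. Quote bound mutant over bound wild type at equal doses.

Give MYC recovery a second graph. I cannot predict whether it will change for your pair. Use it as a loading control only if independent repeats show that adding either MAX leaves it at the MYC-only level.

Show the reviewer both calculations and describe the numbers as semiquantitative. Capturing biotinylated MAX on streptavidin would provide an independent check of the defect.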